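Inactivated tetanus toxin light chain is meant to show how a fly neuron branches when it carries a foreign protein but still releases transmitter. Yet it can slightly alter branching itself, possibly through residual activity. When that shift follows the active version's, comparing the two understates the effect of blocking release.

Injected vancomycin has a similar job in rats, where it should reveal what the antibiotic does without disturbing gut bacteria. Repeated abdominal injections nevertheless lower bacteria-related blood metabolites much as oral doses do, perhaps because drug enters the gut in bile. In both cases, the reference contains some of the effect being sought.

**Worked case**

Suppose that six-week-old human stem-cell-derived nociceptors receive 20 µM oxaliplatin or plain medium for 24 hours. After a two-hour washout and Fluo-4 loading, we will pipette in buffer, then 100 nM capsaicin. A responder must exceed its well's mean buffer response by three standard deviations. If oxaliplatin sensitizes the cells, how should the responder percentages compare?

Here too, zero is defined by an intervention, and whatever it provokes will be discounted. Buffer corresponds to the inactivated protein and the injection: it delivers a mechanical stimulus, to which these oxaliplatin-treated cells can respond. If a tenth of them respond fully, mean plus three standard deviations reaches roughly the height of a full response. Sensitized wells may therefore show no increase, or even fewer capsaicin responders.

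Because the error enters through a threshold, an additional control group will not by itself repair it. The threshold needs a limit. Before comparing treatments, pool buffer responses from untreated wells and fix a ceiling, C, above their noise but below clear capsaicin responses. Keep acquisition settings constant. In each well, use buffer mean plus three standard deviations or C, whichever is lower. Separately report the percentage whose buffer response exceeds C, which measures mechanical sensitivity.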